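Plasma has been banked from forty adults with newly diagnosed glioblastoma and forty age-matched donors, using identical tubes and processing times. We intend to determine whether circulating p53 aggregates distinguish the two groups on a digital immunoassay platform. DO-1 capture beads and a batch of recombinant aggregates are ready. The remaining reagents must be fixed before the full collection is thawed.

Use biotinylated PAb240, whose epitope is exposed by unfolding, as the intended detector. Reusing DO-1 gives high readings even in healthy people, probably because native dimers and tetramers carry its epitope repeatedly.

Confirm the choice by testing both detectors on twelve patient and twelve donor plasmas. Retain the one that separates the groups with donors close to the blank, accepting a severalfold weaker signal. Recombinant aggregates will serve solely as a positive control, because judging by their brightness would favour DO-1. Any resulting cutoff will need validation at another centre.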